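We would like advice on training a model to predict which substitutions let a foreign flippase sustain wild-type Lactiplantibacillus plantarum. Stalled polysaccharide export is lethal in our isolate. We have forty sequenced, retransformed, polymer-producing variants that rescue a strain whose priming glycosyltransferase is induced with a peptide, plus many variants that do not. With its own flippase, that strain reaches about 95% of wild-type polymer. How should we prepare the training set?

Most people would start by labeling all forty as positive. The model would then learn survival under peptide induction, and perhaps most of its positives would be wrong for your question. The missing 5% was measured with the native flippase, so it is no estimate of the added load on a barely adequate variant in wild type.

Get the labels experimentally before fitting anything. Use a host with a natively controlled priming enzyme and a second, inducible native flippase gene. Express that gene during cloning to avoid suppressors, and substitute each of the forty at the original flippase locus without changing its promoter or ribosome-binding site. Score colony sizes and uninduced-to-induced count ratios from dilution plates, with native and unmutated foreign flippases as benchmarks. Assign a positive label only after a passing strain also grows and makes polymer with the second gene removed.

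Keep one column for each background and train on the native one. Discounting the original labels by a fixed factor cannot help, because the model needs to know which particular variants fail.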